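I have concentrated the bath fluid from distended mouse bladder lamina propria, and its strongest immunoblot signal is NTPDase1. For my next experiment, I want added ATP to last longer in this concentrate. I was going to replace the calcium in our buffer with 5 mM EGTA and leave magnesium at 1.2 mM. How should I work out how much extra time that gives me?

Chelating calcium is the customary way to slow these enzymes, but here it may shorten ATP's life. With magnesium retained, this mixture can hydrolyse ATP faster while ADP hydrolysis stops and ADP collects, whatever NTPDase1's textbook properties suggest. Prepare equally washed portions in normal and EGTA buffers. Give each 2 µM etheno-ATP or etheno-ADP in separate tubes, and compare hour-long HPLC time courses at 37°C, sampling every two minutes initially. Other laboratories report differing results, so adopt the buffer only if your own curves show protection.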